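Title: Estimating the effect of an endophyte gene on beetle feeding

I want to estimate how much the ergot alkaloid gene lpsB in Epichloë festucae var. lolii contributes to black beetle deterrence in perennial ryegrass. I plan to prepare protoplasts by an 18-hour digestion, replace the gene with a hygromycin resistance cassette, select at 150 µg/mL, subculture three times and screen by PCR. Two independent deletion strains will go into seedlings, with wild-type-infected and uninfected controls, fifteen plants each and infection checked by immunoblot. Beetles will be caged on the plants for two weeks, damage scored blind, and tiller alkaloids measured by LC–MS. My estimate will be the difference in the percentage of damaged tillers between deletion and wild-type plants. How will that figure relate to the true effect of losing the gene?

Besides lacking lpsB, the deletion strains have undergone protoplasting, selection and subculture, and carry a resistance cassette. The wild type shares none of this, so any lasting effects would not cancel. To bias feeding appreciably, however, they would have to alter colonisation or other deterrents months later in the plant. Random damage is unlikely to affect two independent strains alike, and a shared defect would probably show in tiller infection or in peramine and lolitrem B, where the parent produces them. Substantial hidden bias is therefore unlikely, although a complemented strain would test it directly.

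The host plants also differ, because ryegrass seedlings are genetically distinct and support different alkaloid concentrations. Provided that all strains, including the wild type, are inoculated into the same seed lot and only confirmed infections are compared, this mainly adds scatter. A between-plant standard deviation of 20 percentage points would give a rough uncertainty of ±15 points for each strain's comparison.

Finally, deleting lpsB removes ergovaline and related lysergyl amides but leaves clavines and lysergic acid, which may accumulate and retain some deterrence. That would matter for an estimate of all ergot alkaloid protection, but it is part of the true consequence of losing this gene.

The difference should thus be an approximately unbiased, fairly imprecise estimate of the effect of losing lpsB under these caging conditions. It can be read that way if both deletions agree, colonisation and unrelated alkaloids are comparable, and uninfected plants show clearly more damage than wild-type-infected ones. A small difference would mean that the gene adds little to the remaining defences.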